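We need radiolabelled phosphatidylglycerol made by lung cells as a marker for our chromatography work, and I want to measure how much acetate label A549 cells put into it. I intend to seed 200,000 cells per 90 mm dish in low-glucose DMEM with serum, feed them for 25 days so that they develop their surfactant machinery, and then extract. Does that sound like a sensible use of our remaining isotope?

Spend the isotope on young cultures. Without passaging, A549 cells progressively lose phosphatidylglycerol synthesis and make almost none by day 25. They may look differentiated then, but their stalled growth and fat stores accompany metabolic failure.

Give 0.5 µCi/mL carbon-14 acetate in serum-free medium on day 2, extract the cells on day 4, and isolate the lipid by thin-layer chromatography. This timing favours incorporation per unit protein. The best day for yield per dish is less certain, so compare a day 7 dish before committing the whole stock.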